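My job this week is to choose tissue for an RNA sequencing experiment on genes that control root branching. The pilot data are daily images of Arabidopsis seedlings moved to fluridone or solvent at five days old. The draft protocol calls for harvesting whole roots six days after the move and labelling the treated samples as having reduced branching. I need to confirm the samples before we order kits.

That label would cover two opposite responses. Fluridone adds laterals on root already present at transfer and suppresses them on later growth, so grinding whole roots would blend both. Pilot totals could hide the induction, as would counting only new growth.

I will locate each original tip position and compare daily counts above and below it with matching control segments. If the split holds, I will harvest the segments separately. I also need existing root sampled within the first day, since the auxin rise that apparently drives induction is temporary.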